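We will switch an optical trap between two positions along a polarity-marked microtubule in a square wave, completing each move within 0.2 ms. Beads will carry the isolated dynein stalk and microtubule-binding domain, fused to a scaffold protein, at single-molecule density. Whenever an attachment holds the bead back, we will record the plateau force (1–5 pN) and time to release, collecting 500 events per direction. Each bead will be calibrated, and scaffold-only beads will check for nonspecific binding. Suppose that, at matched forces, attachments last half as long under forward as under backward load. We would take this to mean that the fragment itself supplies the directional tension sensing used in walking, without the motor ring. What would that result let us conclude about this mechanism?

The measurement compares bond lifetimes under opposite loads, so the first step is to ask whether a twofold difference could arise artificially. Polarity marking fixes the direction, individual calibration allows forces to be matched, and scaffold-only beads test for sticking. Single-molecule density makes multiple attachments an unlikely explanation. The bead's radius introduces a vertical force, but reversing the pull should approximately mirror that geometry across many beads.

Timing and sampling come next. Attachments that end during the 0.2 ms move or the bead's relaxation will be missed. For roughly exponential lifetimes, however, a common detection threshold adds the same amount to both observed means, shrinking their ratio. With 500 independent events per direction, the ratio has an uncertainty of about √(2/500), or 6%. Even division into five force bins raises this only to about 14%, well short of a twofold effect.

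A precise difference could still depend on the way the load is applied. The analysis treats lifetime as a function of present force and direction alone, yet each plateau follows a rise of thousands of piconewtons per second. A protein with several bound conformations need not respond to that rise as it would to a gradual one. If the jump changes the conformation, the subsequent lifetime describes an altered bond, and no correction for missed events will recover the original.

This argument shows only that the design leaves an alternative open. What can actually happen had to be measured: an isolated dynein stalk and binding domain can release faster forward after jumps while behaving almost symmetrically under slow loading. Support for this is limited, and the explanation remains tentative.

The supposed result should thus be described as directional release after sudden loading, without a claim of intrinsic tension sensing. To decide that claim, the same preparation should be measured with constant-speed stage ramps of about 5–6 pN/s. Rupture-force distributions can be converted into release rates, using the measured loading rate because tether compliance lowers it. Agreement with the jump rates in both directions would justify attributing the asymmetry to the fragment, whereas symmetric ramps would tie it to the loading procedure.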